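Converting 24-hour urine concentration to amount need not improve the dose fit

In uniformly housed rats dosed orally with a pesticide mixture, multiplying 24-hour urinary concentration by urine volume gives little or no improvement in the fit to dose over concentration alone. Most polar metabolites, including those of organophosphates, gain slightly, by about 0.01 to 0.06 in R². Parent compounds and some metabolites reportedly fit worse, so the balance depends on your panel. Creatinine adjustment reportedly makes little difference to either linear or rank correlation with dose. The usual approach is to assume that amount excreted is the better dose marker because it corrects for dilution. Converting automatically risks weakening some relationships while barely helping the rest.

A small gain does not show that dilution is unimportant. One unproven possibility is that uniform housing and full-day collection leave little dilution to correct. Another is that dilution matters but the scoring hides it. Over a wide dose range, linear R² depends heavily on the highest groups, so removing real noise could barely move it, and small changes either way could be chance.

By default, use concentration in ng/mL as the dose marker. Some analytes fit dose poorly even then. Looking at rank correlation and the separation of adjacent dose groups alongside the linear fit is a workable way to see a marker's limits. Mass balance and clearance calculations still require amount.

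Before converting, plot volume against dose. If it shifts, report both measures, because conversion changes the signal. Otherwise, for each analyte, subtract dose-group means from log concentration and log volume, and regress the first on the second. If the slope is clearly below −0.5, conversion reduces log-scale scatter, so try amount first, although linear R² need not rise. If not, keep concentration, adding amount as a sensitivity analysis when the slope's interval spans −0.5. If body weights differ, express volume and amount per kilogram throughout.

This pattern holds in females of at least one rat strain, with free access to water, repeated dosing across a roughly 100-fold range, and collection starting straight after a dose. It is unproven for spot samples, varied hydration or people, so compare adjusted and unadjusted values there before dropping a dilution correction. For full-day collections from uniformly housed rats, start with concentration as the dose marker and switch an analyte to amount only when your own data show a clear benefit.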